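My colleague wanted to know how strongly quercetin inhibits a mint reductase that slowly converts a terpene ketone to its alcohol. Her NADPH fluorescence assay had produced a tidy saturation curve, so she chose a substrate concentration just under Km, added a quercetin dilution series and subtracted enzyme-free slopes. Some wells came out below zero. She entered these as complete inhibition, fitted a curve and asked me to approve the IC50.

I would not approve it yet. A negative value means that the blank lost signal faster than the reaction, which does not establish complete inhibition. Quercetin absorbs the light that excites NADPH, and the little turnover remaining in these wells is easily swamped by background change. Her saturation curve, measured without quercetin, never tested this. Separate NADPH standards for each dose would not help, because dividing a negative slope by a positive calibration factor leaves it negative.

She should repeat the series and quantify the alcohol itself. After confirming a single product, she should choose an incubation time within its linear accumulation and stop all tubes at that time with cold acetonitrile. She can then add an internal standard, extract, and run GC-MS against authentic alcohol. Enzyme-free tubes should contain none.

Each rate is product concentration divided by time. Expressed as percentages of the solvent control, the rates are fitted to 100/[1 + ([I]/IC50)^h], with h as the slope factor. Because the approach comes from steroid work, she must check recovery and peak separation for her terpene.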